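When you use an inhibitor to test whether freshly dissected explants need a pathway to regenerate, a count of zero may only mean that the explants died. This is a known risk in somatic embryogenesis from Arabidopsis immature zygotic embryos. Plated straight after dissection onto the auxin biosynthesis inhibitor yucasin, these explants all die. Given one day without yucasin first, they survive well enough to assay. If you treat from dissection and score only somatic embryos, you could mistake death for a specific block of embryogenesis.

The count alone cannot separate the two, because dead tissue makes no embryos, whatever killed it. The immediate exposure is probably what kills, although too high a dose or a toxic stock could also be responsible. Running both start times side by side will settle this in your cultures, with a one-day preculture as the first remedy to try.

1. Split one batch of explants into three groups: yucasin at your working dose from day 0, the same dose from day 1, and matched solvent (0.1% DMSO) throughout. Preculture the delayed group on your induction medium without yucasin, for example B5 with 4.5 µM 2,4-D.
2. Move all groups to fresh plates on day 1 so that handling is equal.
3. Count living explants at one week, and record survival again when you score embryos.

If only the day 0 group dies, adopt the preculture. If both yucasin groups die, one day of preculture is not enough under your conditions, so try a lower dose or a fresh stock. If all groups die, look at handling, medium or solvent. If all survive, preculture is unnecessary at that dose.

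The deaths occur in bent-cotyledon embryos of the Columbia accession on B5 medium. Don't assume that either the problem or the remedy carries over to every yucasin dose, or to other stages, accessions, explants, species or inhibitors. Check survival there first.

Treating from dissection is still right when explants tolerate it, as these embryos do with the auxin transport inhibitor NPA. Nor does every zero on yucasin reflect death. If treated explants are alive and growing at scoring, a low or zero count against a matched control shows reduced embryo formation, with or without preculture.

So confirm survival before you interpret a zero. If the explants died or their survival is unknown, call the result inconclusive and repeat it, comparing direct plating with a one-day preculture.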